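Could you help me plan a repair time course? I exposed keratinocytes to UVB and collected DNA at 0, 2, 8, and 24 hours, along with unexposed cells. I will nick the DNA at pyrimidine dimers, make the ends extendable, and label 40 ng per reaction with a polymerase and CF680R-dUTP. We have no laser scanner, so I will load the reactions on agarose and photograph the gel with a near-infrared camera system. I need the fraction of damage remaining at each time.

The essential addition is a spin column before the gel. Impurities in CF680R-dUTP can run with genomic DNA, and a camera records them just as a scanner does. A well-resolved band could therefore keep glowing after repair is complete.

1. Include no-DNA and no-polymerase tubes at full dye concentration. For each time point, also label a matched sample without the dimer-nicking enzyme.

2. Stop the reactions and send every one through a P30 gel-filtration spin column. Load the eluates.

3. Run unpurified portions of the no-DNA and no-polymerase tubes too. There is no established figure for the background, so these show yours. Their purified counterparts should be nearly invisible. If they are not, repeat the cleanup.

4. Quantify the recovered DNA and include a dye calibration in the gel. Calculate dye per microgram as (band intensity − no-polymerase intensity) / (calibration slope × micrograms in the band).

5. Subtract the matched value without nicking enzyme, then divide by the corrected time-zero value. Verify a linear response with mixtures of time-zero and unexposed DNA, always totaling 40 ng.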